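# Hydroxylamine followed by formic acid causes bubbles and darkening in PDMS channels

A quench that is routine in tubes is not necessarily compatible with a microfluidic chip. In tandem mass tag (TMT) labeling of peptides, leftover reagent is normally quenched with hydroxylamine, and the sample is then acidified. Inside a polydimethylsiloxane (PDMS) chip, combining hydroxylamine with formic acid produces bubbles and darkens the channels. Bubbles can displace sample and obstruct flow, so the tube protocol should not be copied onto the chip unchanged.

Quench with Tris instead. Its primary amine consumes leftover TMT, and the swap prevents the bubbling and darkening while still allowing efficient labeling.

It is tempting to blame the labeling buffer, triethylammonium bicarbonate (TEAB), because acidified bicarbonate releases carbon dioxide. However, Tris prevents the problem with both TEAB and formic acid still present, so the quencher is the reagent to change. One possible explanation is that acid decomposes hydroxylamine, releasing gas and disrupting the polymer, although the darkening could also be light scattered by tiny bubbles in intact PDMS. The advice is the same either way.

The following conditions work in chambers of about 100 nL coated with the detergent dodecyl maltoside. Label for one hour with TMT in 10% acetonitrile and 100 mM TEAB. Add 20 nL of 200 mM Tris and incubate for another hour. Then add 10% formic acid to a final concentration of 5%, and hold at 40 °C for 55 minutes. Allow Tris the full hour rather than carrying over the shorter time usual for hydroxylamine, because mixing on a chip can be slow and the time needed for a complete quench isn't established.

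This behavior is known qualitatively for one chip design. Its extent with other PDMS formulations, geometries and reagent concentrations isn't established, so do not assume that they are exempt. If you need to keep hydroxylamine in a different setup, fill blank chambers of a spare chip with labeling buffer, then add hydroxylamine to half and an equal volume of Tris to the rest. Incubate, acidify and warm them identically, and compare them for bubbles and darkening.

Hydroxylamine remains the standard choice when quenching and acidification happen in tubes. When those steps happen inside PDMS, quench with Tris for about an hour before adding formic acid.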